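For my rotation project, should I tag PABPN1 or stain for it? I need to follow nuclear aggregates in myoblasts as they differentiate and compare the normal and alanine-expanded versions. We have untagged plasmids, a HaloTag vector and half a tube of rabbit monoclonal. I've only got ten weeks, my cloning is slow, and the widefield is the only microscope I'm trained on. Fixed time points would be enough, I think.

Stain for it. With fixed time points, ten weeks and untagged plasmids in hand, cloning would cost time you need for differentiation, and a tag could alter aggregation. Widefield is fine for counting these nuclear aggregates.

1. In weeks one and two, titrate the antibody on transfected cells, trying 1:100, 1:300 and 1:1000. Check that its epitope lies outside the N-terminal alanine tract so it sees both versions equally. Inverting coverslips onto 30 µl drops will stretch your half tube.
2. Transfect normal, expanded and empty vector in parallel, with a little nuclear fluorescent marker plasmid, ideally H2B-GFP, since the antibody also sees endogenous PABPN1. Switch to 2% horse serum near confluence and fix on days 0, 2, 4 and 6. Gelatin or laminin coating helps myotubes stay attached.
3. Fix in 4% formaldehyde for 15 minutes, permeabilize in 0.2% Triton, and costain with DAPI and a mouse antibody to myosin heavy chain to identify differentiated cells.
4. Include a matched set treated with 1 M KCl before fixation, which removes soluble PABPN1 and leaves aggregates. This is the control you'll most want, because normal PABPN1 sits in nuclear speckles that are easily mistaken for aggregates. Pilot the extraction time early, as myotubes can lift.
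5. Take short z-stacks at 40x or 60x with fixed exposures. Score the percentage of marker-positive nuclei with aggregates, blind, aiming for 100 nuclei per condition in three independent differentiations. Overexpressed normal PABPN1 also aggregates, so compare similar expression levels using the unextracted set.

That leaves roughly weeks three to eight for repeats and two for analysis. If transient expression fades before day 6, shorten the course or ask whether anyone has stable lines.

HaloTag becomes the better choice if you need live tracking or pulse-chase measurements of turnover. If the antibody fails your pilot, buying another will be quicker than cloning.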